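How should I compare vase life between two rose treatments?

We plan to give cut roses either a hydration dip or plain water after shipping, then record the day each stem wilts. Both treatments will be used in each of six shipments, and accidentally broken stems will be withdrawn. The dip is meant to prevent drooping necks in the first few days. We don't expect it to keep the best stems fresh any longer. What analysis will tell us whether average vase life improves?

Choose a generalized Wilcoxon survival test in advance. You expect fewer early failures with little change in the longest vase lives. The default logrank test favors a constant ratio of failure rates, so ordinary late wilting could drown out your benefit.

Censor broken stems at withdrawal, then run this with R's survival package:

`survdiff(Surv(day, wilted) ~ dip + strata(shipment), data = roses, rho = 1)`

This weights each day by the pooled fraction still fresh. Always show the logrank result (`rho = 0`) too, but never read a nonsignificant one as proof of a negligible gain. Estimate the gain as the difference in Kaplan-Meier mean vase life with a confidence interval, and give the day by which 75% have wilted.

Your timing is still an assumption, so pilot it before committing. Plot −ln(1 − stems wilting/stems at risk) by day on a log axis. An early gap that closes supports Wilcoxon, whereas parallel lines or a late gap favor logrank. Check that the pattern recurs across shipments, and describe a confirmed early benefit as reduced early wilting.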